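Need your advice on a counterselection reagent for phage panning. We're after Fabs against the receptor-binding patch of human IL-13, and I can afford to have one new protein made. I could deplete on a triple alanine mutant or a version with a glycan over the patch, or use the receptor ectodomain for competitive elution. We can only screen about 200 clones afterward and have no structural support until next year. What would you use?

I'd have the receptor made, but use it mainly for masking and screening. It needs no mutant design and tells you directly which Fabs block binding. If your patch is the one shared by IL-13Rα1 and IL-13Rα2, choose the Rα2 ectodomain as a mammalian-expressed Fc fusion, because it binds tightly enough to hold a stable complex. Competitive elution alone is less selective than it sounds, since it largely collects phage that dissociate anyway and can leave your best binders behind.

Run the first round on about 100 nM lightly biotinylated IL-13, depleting only on beads to preserve diversity. In rounds two and three, deplete twice for 30 to 60 minutes on bead-bound IL-13 saturated with receptor, which removes Fabs against the surfaces still exposed. Select the unbound phage on free IL-13 at about 30 and then 10 nM, and elute with trypsin or acid as usual. Check beforehand that biotinylated IL-13 still binds receptor and that the depletion beads are saturated, since unmasked antigen will remove the clones you want.

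Pick your 200 from both rounds two and three, as later pools are often dominated by a few clones. Screen on free IL-13, the complex and streptavidin alone, then sequence those that bind only free IL-13. Confirm them as soluble Fabs by receptor competition and a STAT6 reporter or TF-1 assay. Some blockers will bind beside the patch, so the exact footprint will remain provisional.

The glycan mutant is the better choice if you mean the IL-4Rα face, because that receptor binds IL-13 poorly on its own. Published complex structures are enough to choose a site, but verify glycan occupancy and folding, then use it as a soluble competitor at tenfold excess or more. I'd choose the triple alanine only if you need Fabs dependent on those particular residues, since many good patch binders would tolerate the changes and be depleted.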